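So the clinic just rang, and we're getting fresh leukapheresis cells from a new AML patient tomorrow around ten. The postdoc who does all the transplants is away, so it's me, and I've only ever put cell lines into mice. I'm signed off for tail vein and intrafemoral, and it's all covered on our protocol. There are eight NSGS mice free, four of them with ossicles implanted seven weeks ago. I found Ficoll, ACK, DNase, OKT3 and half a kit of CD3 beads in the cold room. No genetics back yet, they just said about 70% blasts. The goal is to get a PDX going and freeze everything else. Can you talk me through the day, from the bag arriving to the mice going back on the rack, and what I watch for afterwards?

I'd bank most of the bag and inject CD3-depleted cells by tail vein into all eight mice, since patient T cells can cause graft-versus-host disease. Today, confirm consent, label vials, find the magnet and columns, and check the beads are for human depletion, not CD3/CD28 activation. NSGS mice often engraft unconditioned, so skip irradiation unless it's already routine.

- Work at BSL-2. Count first, as there may be billions of cells. Dilute at least 1:3 in PBS with 2% serum and 2 mM EDTA.
- Spin over Ficoll at 400 g for 30 minutes at room temperature, brake off. Wash the interface twice. Use ACK for five minutes if red, and DNase in EDTA-free medium if clumpy.
- Set aside 50 to 100 million cells. Freeze the rest promptly at 20 to 50 million per vial in 90% serum with 10% DMSO, using controlled cooling to minus 80, then nitrogen the next day. Save pellets for DNA.
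- Deplete the reserved cells following the kit, and check by flow, aiming for under 0.1% T cells. If the beads run short or fail, use OKT3 at 1 microgram per million cells for 30 minutes on ice, unwashed.
- Filter at 40 microns and inject 2 to 5 million viable cells in 150 to 200 microliters of PBS into warmed mice, slowly, because clumps kill. If cells are scarce and the bead depletion worked, give up to a million intrafemorally in 20 microliters, with anesthesia and analgesia.
- Watch breathing and movement for 15 minutes before racking, and recheck that evening.

Intravenous cells can colonize ossicles without irradiation, so leave direct injection, which needs training. If OKT3 is your only T-cell control, stay with the tail vein, as treated T cells may escape clearance in bone or ossicles. That varies between labs, so check CD3 in your bleeds whichever route you use.

Weigh twice weekly and bleed monthly for human CD45, CD33 and CD3. Expect 8 to 16 weeks, sometimes longer. Hunching with rising CD3 suggests graft-versus-host disease, while pallor or hindlimb weakness suggests leukemia. At high burden or humane endpoints, bank marrow, spleen and ossicles, and confirm the patient's mutations. Ring the clinic for genetics too, since APL engrafts poorly.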